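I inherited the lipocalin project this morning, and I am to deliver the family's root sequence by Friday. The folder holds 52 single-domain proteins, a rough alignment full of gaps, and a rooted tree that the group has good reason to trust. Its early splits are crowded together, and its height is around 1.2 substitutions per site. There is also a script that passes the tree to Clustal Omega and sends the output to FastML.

My target is the root, exactly where a correct guide tree can hurt Clustal Omega despite helping elsewhere. Switching to PAGAN carries the same risk. I'll use `mafft --localpair --maxiterate 1000`, the better bet this deep, with PRANK as a cross-check, since PRANK does profit from our tree. FastML gets that tree both times, with nothing trimmed. An overlong ancestor should worry me, because underalignment seems costlier than overalignment. The ranking is simulation-based, so if the candidates conflict, I'll simulate on our tree and compare root recovery.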